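When nothing enforces an engineered state, cells lacking it can accumulate, especially if it is costly.

Some wild root bacteria lose a supposedly stable marker plasmid once antibiotic is withdrawn. Counts that rely on the marker then miss part of the strain, making a good competitor seem poor.

Bacteria stripped of a mutation needed to use a nutrient can acquire substitutes. These probably spread in precultures containing that nutrient, so the original mutation seems dispensable. The mechanisms differ, but both errors come from trusting a genotype across generations.

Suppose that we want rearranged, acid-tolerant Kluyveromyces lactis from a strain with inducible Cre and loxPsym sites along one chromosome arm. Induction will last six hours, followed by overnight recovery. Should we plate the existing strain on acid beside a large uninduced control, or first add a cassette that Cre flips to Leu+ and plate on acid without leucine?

Here the costly state is a recombined chromosome, and recovery supplies the generations in which unaffected cells probably gain. The first design could therefore pass off unrearranged colonies as successes. In ethanol-selected baker's yeast they can be the majority even with a blank control, although this species needs its own measurement.

Choose the second design, because no uninduced control, however large, reveals what grows within the induced culture. Flank the cassette with opposed wild-type loxP sites, confirm switching in this host, and use just enough acid to stop the parent. Since Leu+ records only Cre activity, estimate the rearranged fraction by junction PCR on random colonies and sequencing of some PCR negatives.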